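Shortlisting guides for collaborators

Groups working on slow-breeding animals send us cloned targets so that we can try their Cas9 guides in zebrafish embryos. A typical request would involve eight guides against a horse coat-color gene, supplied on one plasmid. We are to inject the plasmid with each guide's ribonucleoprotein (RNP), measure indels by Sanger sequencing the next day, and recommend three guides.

Always extract from isolated nuclei. Whole embryos give too little plasmid editing and make good guides look poor. This rule reflects accumulated practice rather than a written-up comparison.

1. Inject 10 pg of plasmid into the one-cell cytoplasm, then 3 fmol of RNP into the yolk. Plasmid assays start at double the genomic dose.
2. Allow 24 hours at 28°C for editing. Dechorionate 20 embryos and wash three times in ice-cold buffer (125 mM NaCl, 5 mM MgCl2, 100 mM glycine, 20 mM HEPES pH 7.6).
3. Homogenize on ice in 20 μl to release nuclei, and pellet at 10,000×g for 8 minutes at 4°C.
4. Resuspend in 200 μl of buffer, underlay with 200 μl of cold 1 M sucrose in PBS, and spin at 5,000×g for 8 minutes at 4°C. Repeat once. This essential step probably works by removing unedited cytoplasmic plasmid.
5. Digest the pellet with proteinase K to free the DNA, heat-inactivate, and amplify about 600 bp with backbone primers for sequencing and TIDE.
6. Report a rough ranking, since plasmid values run below genomic ones, and recommend the top three.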